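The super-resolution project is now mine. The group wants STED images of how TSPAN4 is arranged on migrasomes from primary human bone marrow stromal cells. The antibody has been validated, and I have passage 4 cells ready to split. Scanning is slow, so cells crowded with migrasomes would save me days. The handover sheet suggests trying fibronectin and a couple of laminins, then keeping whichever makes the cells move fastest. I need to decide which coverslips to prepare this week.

Do I actually need movement? I only need migrasomes, and a stromal cell can produce those on the spot by drawing in its margins and leaving fibres behind. Ranking surfaces by cell speed would miss this, and the suggested list omits the likeliest winner, poly-L-lysine. It probably secures fibres better, though I cannot say whether that creates more migrasomes or just preserves them.

I will apply it at 5 µg/cm². With 0.25 mL wetting 2.5 cm², I need 50 µg/mL. Then I will plate thinly and fix about 24 hours later, since extra days give migrasomes time to come loose. My overview scans must cover the full outline of each cell, because the network may lie all around it.

This preference is not widely tested. I will run fibronectin at equal density alongside it, count over 50 cells per coating in ordinary confocal mode, and see whether the medians favour the same surface in three separate platings. If the group later asks about migrasomes on a natural matrix, I will return to fibronectin or laminin-411.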